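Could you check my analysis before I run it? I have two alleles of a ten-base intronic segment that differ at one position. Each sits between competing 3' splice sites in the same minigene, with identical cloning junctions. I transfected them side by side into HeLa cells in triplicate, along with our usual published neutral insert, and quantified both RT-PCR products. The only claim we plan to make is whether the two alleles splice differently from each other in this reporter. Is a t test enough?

A rushed analysis might test each allele against the published insert and declare them different because only one reached significance. That would not answer your question. Compare the alleles directly, and a t test is enough.

A published insert causes trouble when it defines zero activity. It may have been screened only for exonic motifs and still carry an intronic element that suppresses the proximal site, making equally active candidates look inert. Calling a sequence active or inactive therefore takes several unrelated, screened controls. Your claim, however, concerns one allele relative to the other. The published insert never enters that subtraction, so its activity cannot bias the answer, and you need no further constructs.

Calculate distal / (distal + proximal) for each transfection. Run a two-sided t test on the two sets of three values, using a threshold chosen beforehand, and report the difference with its confidence interval. Describe the outcome as applying to this reporter in HeLa cells, since the native gene may behave differently.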